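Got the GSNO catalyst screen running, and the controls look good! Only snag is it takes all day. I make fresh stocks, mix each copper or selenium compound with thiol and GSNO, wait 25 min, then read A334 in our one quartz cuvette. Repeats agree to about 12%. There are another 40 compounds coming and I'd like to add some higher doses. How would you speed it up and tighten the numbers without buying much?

Run the incubations in parallel and use the cuvette only for reading. Starting one tube every minute gives you 24 reactions in about 50 minutes, each timed to exactly 25 minutes.

- Borrow a plate reader if you can. A 340 nm filter is fine, and ordinary clear plates usually work with blanking. Use 200 µL of about 1 mM GSNO, in triplicate. Otherwise, disposable UV cuvettes eliminate rinsing.
- Prepare stable catalyst stocks ahead, making only GSNO and thiol daily. Keep those on ice, with GSNO in the dark.
- Start reactions with GSNO, pipette at least 10 µL, and hold the temperature constant. Timing, small volumes and temperature are the likeliest sources of your 12%.
- Put an uncatalyzed control and a reference catalyst in every batch to reveal drift.
- Blank each dose with compound plus thiol. At higher doses, copper complexes and selenium haze can look like unreacted GSNO.
- Before trusting the endpoint for selenium compounds, scan the top dose every 30 seconds. With roughly 10 µM selenite or more, GSNO can vanish within minutes before secondary products raise A334 again, making higher doses look weaker. Blanking may not correct this. If a trace rebounds, lower the dose or rank by the initial fall.

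Screen all 40 at two doses, then run full curves only on the best. Anything consuming more than about half the GSNO needs an earlier reading, because strong catalysts all look alike near completion. Before switching over, rerun three familiar compounds to confirm that their ranking holds.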